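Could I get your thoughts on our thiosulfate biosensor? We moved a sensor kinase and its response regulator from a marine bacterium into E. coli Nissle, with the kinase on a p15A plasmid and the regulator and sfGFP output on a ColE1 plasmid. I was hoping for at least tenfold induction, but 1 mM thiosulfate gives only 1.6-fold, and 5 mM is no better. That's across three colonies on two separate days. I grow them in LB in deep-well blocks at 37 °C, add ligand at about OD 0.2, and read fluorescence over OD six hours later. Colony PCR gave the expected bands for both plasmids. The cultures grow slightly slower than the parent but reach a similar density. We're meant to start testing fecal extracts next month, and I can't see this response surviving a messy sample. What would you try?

My best bet is an imbalance in kinase and regulator expression, most likely too much regulator from the ColE1 plasmid. Excess regulator can activate the promoter without phosphorylation, leaving little room for induction.

First compare plain Nissle, the full sensor, a strain without the kinase plasmid and, ideally, the output promoter alone, each with and without 1 mM thiosulfate. Look at absolute fluorescence per OD. Send both plasmids for whole-plasmid sequencing too, since colony PCR misses small mutations.

1. If the strain without kinase is already bright, lower the regulator with weaker ribosome binding sites or a lower-copy backbone. If the promoter alone is equally bright, the leak is in the output cassette, so add an upstream terminator or trim the promoter.

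2. If only the full sensor is bright without ligand, the kinase is probably overexpressed or responding to something in LB. Try M9 with 0.4% glycerol and 0.2% casamino acids, and reduce kinase expression if the background persists.

3. If everything is dim, suspect too little functional protein, particularly the membrane kinase. Compare 25, 30 and 37 °C, since marine proteins may fold poorly when warm. Rescue by cooling points to folding, which matters for later animal work. Otherwise, raise expression.

4. If induction appears earlier and then fades, your cultures are probably too dense or short of oxygen by six hours. Start near OD 0.02 with ligand present, shake smaller volumes, and read hourly.

The most useful rebuild is to put the two genes under separate inducible promoters and test a six-by-six inducer grid, with and without thiosulfate. Then fix the best levels with constitutive parts.

In parallel, request the optimized ThsS/ThsR plasmids from the Tabor lab, which have worked in Nissle, and switch if you're still below fivefold in three weeks. When you reach fecal extracts, spike thiosulfate into each to check recovery, and use flow cytometry if available to reduce interference from extract fluorescence.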